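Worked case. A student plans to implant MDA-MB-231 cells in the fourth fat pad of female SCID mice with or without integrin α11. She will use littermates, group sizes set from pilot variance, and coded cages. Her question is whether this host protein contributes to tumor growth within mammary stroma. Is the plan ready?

Caliper readings invite observer bias, but coding the cages keeps genotype from the measurer.

The design compares hosts at just one location, and a host effect can be visible in one tissue and absent in another. With this line, strain differences can appear only in the flank, and the integrin's effect only in the fat pad. A general claim about the host therefore needs both sites.

That error requires carrying a conclusion beyond the tissue tested. This student is asking about mammary stroma itself, for which the fat pad is the appropriate site, and no flank result could overturn her answer. She should proceed as planned, calculate volume as length × width²/2, and report the genotype ratio for mammary tumors with its confidence interval.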